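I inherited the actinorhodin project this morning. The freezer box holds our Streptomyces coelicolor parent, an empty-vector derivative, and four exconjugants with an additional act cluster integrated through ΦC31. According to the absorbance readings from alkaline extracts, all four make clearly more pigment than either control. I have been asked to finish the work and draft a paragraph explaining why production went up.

Above all, I need a strain whose only act cluster is at the ΦC31 site. The exconjugants acquired another copy and another chromosomal context at once, and the empty vector covers only the backbone and site disruption. A lone relocated cluster could match them, or simply restore parental output. Support for position effects in native producers is slim and labs disagree, so I have to check ours.

First I'll delete the native cluster and confirm that actinorhodin disappears. Where feasible, the deletion should span everything on the construct, or leftover regulatory and resistance genes will end up duplicated.

Next I'll integrate the construct into both the deletion strain and the parent. Unless it was cloned from this very parent, I'll sequence it to exclude differences.

Then I'll establish copy number and location by pulsed-field electrophoresis, Southern blotting and junction sequencing. ΦC31 vectors can enter secondary sites, so the bluest colonies might hide further copies.

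I'll ferment several independent clones of each type alongside the parent and empty-vector control, comparing whole distributions instead of picking winners.

Calling the empty-vector titer E, the relocated titer R and the two-copy titer D, I can split the gain into R − E for relocation and D − R for also having the native copy. R near E, with D above both, supports dosage. R near D means relocation suffices, although precursor supply could be capping both. An R in between points to both causes.

Finally, I'll follow biosynthetic, regulatory and resistance transcripts over time. Higher expression fits either explanation, so this cannot replace the new strain.

If we only wanted more pigment, little of this would matter. Since we want the cause, my draft will say for now that the integrated cluster raised titer, that the vector alone does not explain it, and that copy number, context or both could be responsible.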